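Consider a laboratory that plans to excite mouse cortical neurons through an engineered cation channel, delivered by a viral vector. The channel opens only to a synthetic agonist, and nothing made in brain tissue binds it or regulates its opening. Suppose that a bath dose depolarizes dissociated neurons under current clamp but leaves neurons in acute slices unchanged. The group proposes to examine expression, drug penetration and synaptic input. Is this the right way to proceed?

Yes. A different first step is called for when tissue manufactures the substance being applied. In excised Helisoma buccal ganglia, for example, native nitric oxide synthase activity hides the depolarization of B19 neurons by an NO donor, and one inhibits the enzyme before investigating circuits. Here the slice makes nothing that acts on the engineered channel. There is no endogenous production to suppress, and the ordinary checks apply.

Begin by confirming that the recorded cells express the channel, preferably with a tag that reveals whether it reaches the membrane. Viral delivery can work quite differently in a brain and in a dish. Then test access by puffing agonist close to an expressing cell near the slice surface. A response to local delivery, with none to bath delivery, points toward poor penetration or desensitization during slow arrival. If expression and delivery are adequate, repeat the application with synaptic receptor antagonists to see whether network input opposes the depolarization.

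The group should go ahead with its proposal, starting with expression.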